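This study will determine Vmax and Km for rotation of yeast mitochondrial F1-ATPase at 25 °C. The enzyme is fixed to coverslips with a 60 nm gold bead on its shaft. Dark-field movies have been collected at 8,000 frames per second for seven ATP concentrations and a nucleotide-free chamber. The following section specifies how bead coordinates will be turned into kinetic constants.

A visible circle will not be an inclusion criterion. Many true rotors look like blobs, and keeping only circles can lower Vmax, perhaps by a fifth, while Km and the fit appear normal. Angle tracking misses turns in noisy tracks, so selection and speed will both come from directional spectra.

1. Track all beads, excluding pairs and tracks that hop between beads.
2. Compute the power spectrum of x + iy, separating the motor's direction, F, from the opposite direction, R.
3. Evaluate sum(F − R)/sum(F + R) up to 4,000 Hz, starting at the lesser of 10 Hz and 5% of the typical rate.
4. Fit a Gaussian to F − R for the longest stretch exceeding a third of maximum speed. Record its center as revolutions per second.
5. Require scores reaching 0.15 overall and 0.2 during spinning, and a Gaussian holding at least 80% of the difference area. Tighten until nucleotide-free beads almost never qualify.
6. Fit Michaelis-Menten kinetics to the mean accepted speeds.

Evidence for the size of the bias is limited, so we will also report spectral means separately for circles and other rotors.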